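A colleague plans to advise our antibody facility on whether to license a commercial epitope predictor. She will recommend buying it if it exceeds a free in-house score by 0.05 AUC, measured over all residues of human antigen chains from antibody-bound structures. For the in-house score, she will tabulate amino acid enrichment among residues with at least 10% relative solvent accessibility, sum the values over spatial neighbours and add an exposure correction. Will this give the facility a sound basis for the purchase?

The accessibility cutoff could decide the purchase by weakening the free competitor. With propensities alone, filtering at 10% costs nearly 0.1 of all-residue AUC, which is more than her buying margin. Even 5% costs a few hundredths. Her exposure correction will narrow the deficit without closing it. The likeliest reason is that filtering erases the distinction between surface and core, although having fewer training residues may contribute.

She should build the comparison as follows.

1. Divide the antigens into folds by homology, and do all fitting within the training folds. As far as possible, test on families absent from the vendor's training data too.
2. Count all epitope residues, and use every other residue as background, however deeply buried. This is the change that matters most.
3. Give each amino acid the value log(epitope frequency/background frequency).
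4. Score each position by summing those values within about 22 Å, measured between Cα atoms. Let the weights fall from 1 centrally to 0.2 at the boundary, and apply no sequence smoothing.
5. Subtract the number of neighbours in the half-sphere facing the side chain, tuning the radius and weight. Expect a gain of about 0.01.
6. Evaluate both predictors on identical held-out chains, removing other known epitopes from the negatives for both.
7. Calculate the AUC difference for each family, and compare the average with the buying margin.

Is the revision certain to deliver a good free predictor? No. Keeping buried residues is known to outperform filtering for this type of score and evaluation, but the result can still be worse than chance on some glycoproteins, and the commercial tool may still win. The advantage is also not established for unbound structures or for precision among the highest-ranked residues, so those uses would need their own comparison.

She should rebuild the baseline without the cutoff, and recommend the licence only if it clears that baseline by 0.05.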